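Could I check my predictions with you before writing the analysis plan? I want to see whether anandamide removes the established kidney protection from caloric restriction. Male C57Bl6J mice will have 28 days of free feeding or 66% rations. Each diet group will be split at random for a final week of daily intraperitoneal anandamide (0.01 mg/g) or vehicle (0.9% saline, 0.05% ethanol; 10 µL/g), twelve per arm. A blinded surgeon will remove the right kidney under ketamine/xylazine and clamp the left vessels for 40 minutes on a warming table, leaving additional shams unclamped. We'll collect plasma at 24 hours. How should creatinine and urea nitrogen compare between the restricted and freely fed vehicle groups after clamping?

Creatinine and urea build up in plasma when filtration falls. With the right kidney gone, clearance depends entirely on the clamped one, and 40 minutes of warm ischaemia is a severe insult in male C57BL/6J mice. Four weeks of restriction makes the tubules more tolerant of that insult, so more filtration should survive.

Could the vehicle week weaken the protection? A 25 g mouse gets 250 µL of saline a day containing roughly 0.1 mg of ethanol, which is negligible as either calories or a drug, and both diet groups share the fluid and handling.

So I'd expect both markers to be clearly lower in the restricted vehicle group at 24 hours. As rough estimates, freely fed mice might reach 1.5–2.5 mg/dL creatinine and 150–200 mg/dL urea nitrogen, while restricted mice should sit well below that, though probably still above shams. For the analysis plan, make the diet-by-treatment interaction your main test, since removing protection would mean that anandamide narrows this gap by raising the restricted group's values.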